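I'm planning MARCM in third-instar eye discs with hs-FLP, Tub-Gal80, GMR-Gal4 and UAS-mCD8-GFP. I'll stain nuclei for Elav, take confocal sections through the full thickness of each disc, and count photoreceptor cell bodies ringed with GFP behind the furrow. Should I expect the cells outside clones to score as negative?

Best answer: The usual concern is glow from overlying cells, but confocal sections and a nuclear stain let you assign each outline to its owner.

Your negatives do depend on an inhibitor, and inhibited proteins can keep working. Fibroblasts whose p53 is restrained by large T antigen still induce its targets after severe DNA damage, probably because enough p53 becomes active.

For that kind of problem to inflate your count, cells escaping inhibition would have to be among those you score. The known exception in this genotype is Bolwig's nerve, which is green despite Gal80 and adds a false projection to axon counts. You are counting cell bodies in the disc, however. The nerve has none there, and the disc's own photoreceptors are cells in which Tub-Gal80 represses as intended.

So yes, expect green clonal cell bodies among unlabelled neighbours. Count each GFP-ringed, Elav-positive nucleus as a clonal photoreceptor, just as you planned.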